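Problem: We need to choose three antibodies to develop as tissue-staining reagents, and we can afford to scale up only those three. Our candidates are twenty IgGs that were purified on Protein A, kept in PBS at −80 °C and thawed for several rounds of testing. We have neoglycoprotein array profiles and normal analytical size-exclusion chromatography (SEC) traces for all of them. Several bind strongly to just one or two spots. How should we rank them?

Likely complication: Freezing IgG without a stabilizer can create narrow, bright binding patterns that analytical SEC gives no warning of. Ranking by brightness and selectivity could therefore reward the most damaged samples.

Triage the existing profiles.

1. Flag binding to dinitrophenylated bovine serum albumin (BSA) and Kdo trisaccharide, which can attract freeze-damaged IgG. Acid damage can also affect highly charged glycosaminoglycans and a galactose disaccharide on a particular linker. Identify your own array's vulnerable spots by comparing fresh and deliberately stressed control antibody.
2. Downgrade signals that track charge, require one linker or appear in the control. Favor those supported by related glycans.
3. Set aside candidates that bind only vulnerable spots. You may lose a real binder, so retest valuable ones after preparative SEC or fresh expression.

Prepare the shortlist again, because adding stabilizer to old stocks is not known to reverse damage.

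4. Keep the acid elution brief, and follow it with preparative SEC if possible.
5. Measure concentration, hold back an unfrozen reference and profile that reference early.
6. Before any freezing, mix four volumes of antibody with one of 1 M trehalose, or nine volumes with one of 10% BSA. Multiply the concentration by 0.8 or 0.9, respectively. Trehalose suits reagents you will label, since BSA interferes with labeling, absorbance and SEC. For a possible glucose binder, compare both, as competition by trehalose is untested.
7. Quickly freeze 20 µL aliquots, keep them at −80 °C and thaw each once in water.
8. Rerun the array alongside an identically purified and stored antibody against a known protein. Confirm hits in an independent assay before choosing your three.

The evidence covers few antibodies, rapid freezing cycles and one platform. For long storage, other buffers or other isotypes, check against the early reference profile.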